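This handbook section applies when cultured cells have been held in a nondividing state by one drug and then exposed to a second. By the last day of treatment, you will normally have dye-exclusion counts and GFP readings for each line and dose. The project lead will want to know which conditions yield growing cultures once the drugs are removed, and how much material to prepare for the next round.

1. Pilot regrowth in independent cultures for each line, dose and schedule. Intact, fluorescent cells may never divide again, while a nearly empty culture may refill, so staining can put lines in the wrong order.
2. Include cultures given only the first drug. Their regrowth shows that your washing and medium permit recovery.
3. Log absolute viable counts at washout, because percentages of control conceal unequal baseline survival.
4. Examine the washed cultures weekly and passage any that grow. Sustained multiplication is the outcome you need.
5. On a day chosen beforehand, calculate p as regrown cultures divided by cultures started. Give a binomial interval, because small pilots are imprecise.
6. To obtain k recoveries, start enough cultures, n, that P[Binomial(n, p) ≥ k] meets your target. Three recoveries at p = 0.25 require 20 cultures for 90% confidence. Using k/p, or twelve, leaves a large chance of falling short. Also try a lower p to see your risk.
7. Retain negative cultures and write "no regrowth by day X." Some take weeks longer, so you have not shown sterility.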